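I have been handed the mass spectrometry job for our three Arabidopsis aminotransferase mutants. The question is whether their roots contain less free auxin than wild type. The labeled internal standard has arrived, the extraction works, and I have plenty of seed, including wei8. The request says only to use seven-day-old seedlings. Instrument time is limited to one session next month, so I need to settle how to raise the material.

My instinct is to lay dishes under the lamps and harvest a week later. But wei8 roots are about normal in length that way, so I could spend my only session on tissue in which the defect barely shows.

I will keep the plates vertical instead, at about 22°C, for three days in the dark and four in constant light. That should give even single-mutant wei8 the poor gravitropism and collapsing meristems I associate with wei8 tar2. The same lighting on flat plates reveals much less. Nobody knows why, although partial rescue by genetically boosting auxin production points to a real shortage.

Each plate gets wild type and wei8. Before harvesting, I will photograph root direction and check spare tips with propidium iodide on the confocal. I need that pilot because the effect is documented mainly by one group's images. If the controls look alike, I will vary orientation and lighting, then harvest under whatever distinguishes them best. Both details go on the sample sheet and every figure.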